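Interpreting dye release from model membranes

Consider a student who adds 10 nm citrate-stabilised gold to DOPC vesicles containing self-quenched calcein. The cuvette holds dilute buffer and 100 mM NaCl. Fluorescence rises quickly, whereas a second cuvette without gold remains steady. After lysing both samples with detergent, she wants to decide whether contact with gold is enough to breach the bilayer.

Such traces arise when gold and salt act together. In low salt, these particles bind and bend the bilayer with negligible leakage. Salt alone also leaves it sealed, so a steady blank cannot expose the partnership.

She should repeat both cuvettes with sucrose replacing NaCl, holding vesicle batch, buffer, pH and particle dose constant and matching both media to the internal osmolarity. Each sample is compared with its own blank. Release only in saline is salt-dependent leakage, while release in both media shows that added salt is unnecessary.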